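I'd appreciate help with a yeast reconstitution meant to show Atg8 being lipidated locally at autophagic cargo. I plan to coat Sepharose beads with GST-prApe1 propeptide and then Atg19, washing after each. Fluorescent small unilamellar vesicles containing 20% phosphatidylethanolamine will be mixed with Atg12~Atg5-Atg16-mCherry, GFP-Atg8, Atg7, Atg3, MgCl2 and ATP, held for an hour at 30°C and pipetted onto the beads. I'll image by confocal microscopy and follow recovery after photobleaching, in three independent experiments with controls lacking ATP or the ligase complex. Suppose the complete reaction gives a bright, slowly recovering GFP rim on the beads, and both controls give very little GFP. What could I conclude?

Atg7, Atg3 and the ligase complex lipidate Atg8 on PE-containing vesicles without any cargo, and an hour at 30°C with ATP gives them ample time. Your vesicles will therefore carry GFP-Atg8 before they meet the beads. Atg19 binds Atg8, so it will capture these vesicles through many contacts at once, producing a bright rim that exchanges slowly.

You could conclude that lipidation promotes stable retention of Atg8 on the cargo mimic, with the vesicle signal showing whether membrane comes along. You could not conclude that lipidation happened there. Both controls block lipidation everywhere, so they would be dim whichever route operated, and photobleaching reports exchange rather than the site of conjugation.

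To test local lipidation, first load the ligase and vesicles onto the Atg19 beads, wash away unbound material, and confirm that both remain. Then add Atg7, Atg3, GFP-Atg8 and MgATP and follow the rim over time. Check that the supernatant has little lipidating activity, and verify Atg8-PE in the bead fraction on a urea gel.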